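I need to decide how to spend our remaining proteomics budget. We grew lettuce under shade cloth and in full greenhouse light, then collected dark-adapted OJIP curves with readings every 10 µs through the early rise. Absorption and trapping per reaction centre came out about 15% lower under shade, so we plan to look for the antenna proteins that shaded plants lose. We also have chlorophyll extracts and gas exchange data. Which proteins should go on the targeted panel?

Hold the order until you have corrected the fluxes for PSII connectivity, because the apparent antenna loss may disappear. The usual calculation treats photosystems as independent. When closed centres pass excitation to open ones, fluorescence initially climbs more slowly and every flux per centre is underestimated. Growth light can change this enough to shift a ratio between treatments by roughly a quarter, which exceeds your gap.

For each leaf, extract fluorescence at 50, 100 and 300 µs, at 2 ms (FJ) and at the peak (Fm). Then work out:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

Multiply that leaf's fluxes by 1 + C. Inspect curves with negative or extreme C, since small early errors matter. Compare connectivity, p = C/(C + VJ), between treatments, and test the fluxes with and without correction.

If the deficit survives, an antenna panel is better justified. If it vanishes or flips, your premise depends on the model. The correction has been little tested across species, so see which version fits your chlorophyll content and CO₂ gain per absorbed photon before choosing proteins.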